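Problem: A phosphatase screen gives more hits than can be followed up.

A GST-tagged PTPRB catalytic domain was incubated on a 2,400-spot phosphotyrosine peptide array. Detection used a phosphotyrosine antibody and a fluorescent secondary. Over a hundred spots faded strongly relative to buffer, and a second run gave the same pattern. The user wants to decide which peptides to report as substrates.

Reporting the most faded spots could credit the enzyme with peptides it never dephosphorylated. Retained protein can obstruct the antibody, and a contaminant can modify peptides. Either may favor particular sequences on every run, so a stricter threshold will not fix the list.

Remedy:

1. Test whether fading requires catalysis. Compare buffer, active domain and the same concentration of an identically tagged catalytic mutant. For spots that stain well in buffer, compute 1 − (treated signal / buffer signal). Inactive protein can fade more spots than active protein. Keep common hits under investigation, because cysteine mutants can trap substrates.
2. Add 100 µM orthovanadate to one further incubation and 600 µM soluble phosphopeptide to another. Expect staining to survive. Both can prevent active-site binding too, so neither settles the question.
3. Look for protein on the spots by staining a treated array with an antibody to the enzyme construct.
4. Remove bound protein before detection. Give treated and buffer arrays 20 minutes in 6 M urea, 20 minutes in 3 M urea and water washes, then stain for phosphotyrosine. A spot that reappears was covered. One that stays faint has probably changed chemically.
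5. Demonstrate product, even if no masking was detected. Assay leading hits in solution beside a known substrate and a non-hit chosen at random. Quench a time course with 1% trifluoroacetic acid and quantify starting peptide and product by HPLC. Product should accumulate from hits but not from the non-hit.
6. Fit initial rates, measured below and above KM, to v = kcat[E][S]/(KM + [S]). If even the best kcat/KM is poor beside related phosphatases, use structural similarity to select non-protein substrates for testing.

No general false-positive rate is established, so these checks must show how reliable your own list is. Until then, both the hits and any motif remain tentative.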